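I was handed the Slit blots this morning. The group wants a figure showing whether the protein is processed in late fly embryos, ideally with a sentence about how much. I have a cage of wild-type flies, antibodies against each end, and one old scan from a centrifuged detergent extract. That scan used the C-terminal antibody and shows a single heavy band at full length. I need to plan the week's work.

I can't read that scan as "mostly uncleaved." Slit is secreted, and a fragment might remain in the matrix while the precursor dissolves. Reports also conflict: the C-terminal piece can be obvious around 80 kDa without collagenase, or elusive until digestion brings it up around 40 kDa. The cause is unknown, so I must see what happens in our hands.

1. I'll probe ordinary lysate with both antibodies, recording the buffer and spin and examining both sizes. An N-terminal band around 150 kDa would indicate cleavage regardless. Any 80 kDa candidate should nearly vanish in amontillado protease mutants.
2. If neither size shows, I'll dissociate about 75 embryos in 500 µL of M3 medium, using about six strokes of a loose Dounce pestle without twisting. I'll calibrate by blotting the medium, aiming for full-length Slit without tubulin, which would suggest damaged cells.
3. I'll spin for five minutes at 4,000 × g and keep the medium to check for fragments. Any concentrator needs a cutoff well below 40 kDa.
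4. I'll wash the cells in PBS, resuspend in 20 µL, and add 2 µL of 10 mg/mL type VII collagenase for 20 minutes at room temperature. A matched sample gets no enzyme.
5. After seven minutes at 4,000 × g, I'll blot each supernatant and lysed pellet.
6. I'll also extract the detergent-insoluble pellet in hot SDS, and expose soluble full-length Slit to collagenase in case the enzyme itself makes the fragment.

A band requiring digestion would be consistent with matrix retention, though it wouldn't measure the amount retained or exclude degradation. As for "how much," I'll calculate fragment / (fragment + full-length) only if recovery and detection are comparable. If asked today, I'll say that the old extract showed no fragment, and that without a recovery test this doesn't tell us the extent of cleavage.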